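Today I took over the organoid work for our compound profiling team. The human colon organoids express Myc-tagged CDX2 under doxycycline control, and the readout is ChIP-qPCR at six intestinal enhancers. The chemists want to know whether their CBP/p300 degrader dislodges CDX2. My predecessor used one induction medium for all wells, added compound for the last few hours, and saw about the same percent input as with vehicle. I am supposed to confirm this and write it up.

What is missing is the amount of tagged CDX2 in each set of nuclei. I would have guessed that destroying a coactivator lowers transgene expression, but it can raise it, even during a short treatment. If that happened here, extra CDX2 could be propping up the qPCR signal while binding weakens. Percent input only accounts for starting chromatin, and adding a spike-in would not account for CDX2 either. An exact repeat would carry the same ambiguity.

There is little evidence on how widely this occurs, so I will start with quantitative nuclear Myc-tag blots using my predecessor's timings. If the compound changes the level, I will make several induction media for the treated wells and keep whichever gives the vehicle amount of protein. I cannot fix it arithmetically, because enhancers may saturate. Then I will redo the ChIP, confirm equal tag and coactivator loss in those same organoids, and add some p300-poor loci for comparison. An inhibitor run with its own abundance check can follow. Meanwhile, I will tell the chemists that their question remains open.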